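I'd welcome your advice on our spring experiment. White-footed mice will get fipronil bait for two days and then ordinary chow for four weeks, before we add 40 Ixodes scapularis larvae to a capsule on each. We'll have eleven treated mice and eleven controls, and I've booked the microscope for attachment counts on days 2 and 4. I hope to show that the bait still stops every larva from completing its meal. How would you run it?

Four weeks on ordinary chow is the detail that matters, because some mice may be only partly protected by then. In that state, estimating completed meals from the decline in attached larvae makes efficacy look roughly 10 to 15 percentage points better than collecting the fed larvae does. You could get the very 100% you hope for while ticks are feeding successfully.

Keep your group sizes, but set each cage over a separate water moat. Retrieve and count replete larvae twice daily through day 4, and keep going wherever live larvae are still feeding. Use your microscope sessions to describe attachment, engorgement and death on the skin.

Efficacy is 100 × (C − T) / C, where C is the mean replete count per control mouse and T is the mean per treated mouse. Show all 22 individual counts too, since one poorly protected animal can be the source of every survivor.

Claim complete control if the controls feed normally and no treated mouse yields an engorging or replete larva. If replete larvae turn up, report the calculated percentage and identify the mice they came from.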